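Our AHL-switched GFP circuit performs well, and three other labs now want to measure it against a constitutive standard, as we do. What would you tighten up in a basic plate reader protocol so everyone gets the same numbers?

I'd start by sending everyone the same materials: glycerol stocks of the circuit, the standard and a non-fluorescent control, all in the same host and backbone, plus aliquots from one AHL batch. The standard should use the same GFP and RBS. Normalising cancels much of the instrument difference, but not differences in how the cells grew.

Next, fix the culture conditions. For example, grow three fresh colonies for 16 hours in one supplemented M9 recipe, dilute 1:200, and induce at OD 0.05, using 200 µL per well at 37 °C. Specify the plate, lid and shaking, and fill the outer wells with medium to limit evaporation. Keep the pH near 7 and dilute AHL fresh, since it hydrolyses in alkaline conditions, and match the solvent across wells. Give the standard solvent only, and normalise every dose to that value. In cells carrying LuxR, AHL can repress the usual standard, J23101, and inflate your ratios. To see whether yours is affected, compare it once with and without your top dose.

Read OD600 and GFP, at about 485/520 nm, every ten minutes with a fixed gain that doesn't saturate the brightest sample. Have each lab calibrate with fluorescein and silica beads, because the same OD reading means different cell densities on different readers.

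Finally, share one plate map and one script covering blanks, autofluorescence and the exponential growth window, and ask for raw files from a full dose response on three separate days. Begin with one pilot plate per lab alongside your expected values, comparing doubling times first if anyone disagrees.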